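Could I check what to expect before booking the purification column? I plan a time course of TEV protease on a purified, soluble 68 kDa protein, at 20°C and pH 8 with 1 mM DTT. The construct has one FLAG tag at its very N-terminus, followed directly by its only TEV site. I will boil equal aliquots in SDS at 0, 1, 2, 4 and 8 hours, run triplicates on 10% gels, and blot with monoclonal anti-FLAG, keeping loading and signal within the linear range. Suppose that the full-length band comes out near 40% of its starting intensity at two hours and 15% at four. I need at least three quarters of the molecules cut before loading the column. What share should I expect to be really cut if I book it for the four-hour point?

What does the blot suggest at face value? If 15% of the full-length signal remains, then 100 − 15 = 85% has lost its tag by four hours. I need to decide whether losing that signal really means being cut.

Could the cut protein be hiding in the same band? Removing such a short tag may barely shift a 68 kDa protein on a 10% gel, so the two forms could run together. But the only FLAG epitope leaves with the small peptide, which runs with the dye front. The large product is invisible to the antibody, so I am counting only uncut molecules.

Could the signal fall without TEV cutting? Precipitation seems an unlikely explanation, since the protein is soluble and equal aliquots are boiled directly in SDS, which would recover ordinary aggregates. A contaminating protease could remove the tag, but with purified protein under these mild conditions I have no reason to expect that on a meaningful scale. With only one TEV site, there are also no partial digestion products to confuse the count.

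Could the blot exaggerate the drop? Loading and signal are within the linear range, and triplicates will expose lane and transfer scatter. I am comparing the same species at every time, so size-dependent transfer does not bias the ratio.

Do the two time points agree with each other? For roughly first-order cleavage, 40% remaining at two hours predicts 0.40 × 0.40 = 0.16, or 16%, at four. That is very close to 15%, so I see no sign of a dying enzyme or a large resistant fraction. This fits with pH 8, 20°C and 1 mM DTT being comfortable conditions for TEV.

Is there enough margin? Your limit is 100 − 75 = 25% uncut, so the true remainder would have to be 25/15, or about 1.7 times the measured value, for you to miss it. That would be a large error for consistent, linear-range triplicates.

Given those readings, I would expect about 85% to be really cut, and I am confident it clears three quarters. Book the column for the four-hour point.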